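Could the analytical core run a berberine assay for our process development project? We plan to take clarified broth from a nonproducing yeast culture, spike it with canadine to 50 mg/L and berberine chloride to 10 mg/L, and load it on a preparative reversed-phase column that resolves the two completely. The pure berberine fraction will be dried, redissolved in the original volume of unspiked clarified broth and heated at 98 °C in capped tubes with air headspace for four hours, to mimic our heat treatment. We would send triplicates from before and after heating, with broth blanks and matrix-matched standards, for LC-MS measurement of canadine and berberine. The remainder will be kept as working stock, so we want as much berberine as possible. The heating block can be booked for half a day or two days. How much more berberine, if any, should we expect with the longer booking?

Any extra berberine would have to come from a precursor in the heated tubes. Canadine is the obvious candidate, since it can oxidize to berberine, and hot broth under air could plausibly drive that reaction. If the original spiked mixture were being heated, with five times as much canadine as berberine, I would expect extra time to have a fair chance of helping.

But the column comes before the heating. It resolves the two compounds completely, and only the pure berberine fraction goes forward, so the canadine has been left behind. Redissolving that fraction restores the broth components, but the broth is unspiked and comes from a nonproducing culture, so it should supply neither canadine nor related alkaloids. The tubes should therefore start with at most about 10 mg/L, expressed as berberine chloride, less whatever is lost during purification and drying.

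I can't see another credible source. Canadine tailing into the collected fraction would matter with overlapping peaks, but complete resolution rules out a meaningful amount. Biosynthesis is excluded because the cells are gone, lacked the pathway anyway, and would not survive 98 °C. Evaporation through an imperfect cap could raise the concentration, but would add no material to your stock. Heating could also change how strongly the broth suppresses ionization, so I would read a small apparent rise as a volume or measurement effect.

Any real change is more likely to be downward. Berberine is fairly stable, and I would expect most of it to survive four hours, but two days near boiling gives it more opportunity to degrade or bind to precipitating broth components. I am unsure how large that loss would be, though I am confident there is no meaningful gain to offset it.

You should expect no more berberine from the longer booking, and possibly less. The LC-MS assay is suitable with the triplicates, blanks and standards you propose, and I expect canadine to be below quantification both before and after heating. Book the half day and keep the four hour treatment.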